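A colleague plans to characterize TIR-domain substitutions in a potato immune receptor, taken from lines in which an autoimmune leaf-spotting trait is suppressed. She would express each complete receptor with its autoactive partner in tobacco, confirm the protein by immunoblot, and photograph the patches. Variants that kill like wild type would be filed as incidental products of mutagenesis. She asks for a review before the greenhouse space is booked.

The infiltrations are sensible, but the filing rule needs to change. A dead patch from the complete pair can hide a defect in the TIR domain. In Arabidopsis RPS4, the changes A38V and L101F from suppressed slh1 plants accumulate normally and support tobacco death with RRS1, yet each eliminates death caused by the isolated domain. Her immunoblot would give no warning of such a variant.

This behavior is established for RPS4, so for potato I would treat the second format as a starting point and check that it works. She should make a GFP-tagged TIR fragment, using RPS4 residues 1–250 as a guide, and see whether the wild type kills on its own. If so, she should test every substitution in that fragment, without partner or effector, as well as in the pair. Blots belong at two days and scoring at three. If not, the pair remains her assay.

A well-expressed variant that fails only as a fragment has lost isolated-domain autoactivity, which leaves its role in potato open. I recommend booking space for both formats and retaining such variants for crosses.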